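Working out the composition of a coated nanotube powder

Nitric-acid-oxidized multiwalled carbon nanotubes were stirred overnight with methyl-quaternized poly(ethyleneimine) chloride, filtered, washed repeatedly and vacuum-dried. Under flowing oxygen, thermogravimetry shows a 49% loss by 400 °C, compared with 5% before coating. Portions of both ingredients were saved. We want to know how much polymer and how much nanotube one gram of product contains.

Let that gram contain p grams of polymer. Heating removes polymer and, apparently, tube carbon that would have survived uncoated. Although this burning is inferred rather than directly observed, the 44-point difference cannot safely be equated with polymer.

Count nitrogen instead. With N denoting nitrogen mass fraction, the polymer supplies pN_polymer grams and the tubes supply (1 − p)N_tubes. Setting their sum equal to N_product gives

p = (N_product − N_tubes)/(N_polymer − N_tubes).

Measure all three by CHN analysis, using the same quaternized chloride, since the derivation assumes unchanged polymer composition. The remaining 1 − p grams are nanotubes.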